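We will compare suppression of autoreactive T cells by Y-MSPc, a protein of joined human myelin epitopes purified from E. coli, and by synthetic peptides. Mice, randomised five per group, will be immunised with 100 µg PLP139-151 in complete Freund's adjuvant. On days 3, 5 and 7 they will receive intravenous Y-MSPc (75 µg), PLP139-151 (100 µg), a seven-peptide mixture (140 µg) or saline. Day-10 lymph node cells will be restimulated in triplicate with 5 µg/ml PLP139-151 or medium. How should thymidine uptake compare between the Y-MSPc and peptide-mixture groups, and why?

Immunisation primes PLP139-151-specific T cells, and thymidine uptake above the medium background measures their recall response. Repeated intravenous antigen without adjuvant tends to reduce that response through anergy, deletion and regulation. Both treatments should therefore suppress it, provided that each supplies the PLP epitope.

Assuming equal masses, the mixture supplies 20 µg of PLP139-151 per injection, roughly 13 nmol. A protein of several tens of kilodaltons supplies only roughly 1–3 nmol in 75 µg. Nominal dose thus favours the mixture, but short peptides are degraded and filtered within minutes. A larger protein should persist longer and be taken up and processed by tolerogenic antigen-presenting cells in the spleen and liver, giving more sustained presentation. The other six peptides should add little, since the mice were primed against only one epitope.

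The protein could also carry E. coli endotoxin that the synthetic peptides lack. To explain an advantage, this would have to suppress the draining-node response substantially and independently of antigen. Large, repeated endotoxin doses can do that, but the residue in a reasonably purified protein is a small stimulus beside the mycobacteria in complete Freund's adjuvant. Moreover, endotoxin delivered with antigen generally activates presenting cells and opposes tolerance. The protein is also absent from the recall cultures, so it cannot inhibit the assay directly. Contamination is therefore an unlikely explanation, and a routine endotoxin measurement on the batch is a proportionate check.

The likeliest result is lower PLP139-151-stimulated thymidine uptake with Y-MSPc than with the peptide mixture, with saline highest and the mixture giving partial suppression. The size of the gap cannot be calculated from the doses. It would most reasonably reflect more efficient tolerogenic delivery of the epitope within the joined protein, although proliferation alone will not distinguish deletion, anergy and active regulation.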